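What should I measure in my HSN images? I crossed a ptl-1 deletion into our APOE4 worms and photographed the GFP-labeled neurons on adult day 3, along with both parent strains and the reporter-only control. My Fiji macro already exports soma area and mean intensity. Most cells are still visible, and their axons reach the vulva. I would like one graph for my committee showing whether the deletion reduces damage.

Graph the fraction of proximal axons that take an abnormal path. Your macro will mislead you, because deleting ptl-1 makes somas look bigger and fainter without increasing internal hatching.

An axon can reach the vulva and still be abnormal. Normal ones either run straight ventrally or run anteriorly and make one ventral right-angle turn. Flag any extra turn near 90°, atypical stretch near 45°, or anterior hook. These look like wiring mistakes, but they mostly emerge in adulthood, which you can check by imaging L4 and day 1 animals.

If your worms were fertile, repeat with FUdR from mid-to-late L4 in every strain. Larvae may distort the neuron, and dropping bagged mothers removes the worst cases. Score 80–100 animals per genotype and use a chi-squared test.

Make a separate, blinded count of blebbing, beading and missing processes or cells, which show up inconsistently. Both APOE4 and the deletion dim GFP, so confirm absences with differential interference contrast optics. Path scoring rests on one laboratory's work, so verify that your rankings match bagging in unsterilized siblings.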